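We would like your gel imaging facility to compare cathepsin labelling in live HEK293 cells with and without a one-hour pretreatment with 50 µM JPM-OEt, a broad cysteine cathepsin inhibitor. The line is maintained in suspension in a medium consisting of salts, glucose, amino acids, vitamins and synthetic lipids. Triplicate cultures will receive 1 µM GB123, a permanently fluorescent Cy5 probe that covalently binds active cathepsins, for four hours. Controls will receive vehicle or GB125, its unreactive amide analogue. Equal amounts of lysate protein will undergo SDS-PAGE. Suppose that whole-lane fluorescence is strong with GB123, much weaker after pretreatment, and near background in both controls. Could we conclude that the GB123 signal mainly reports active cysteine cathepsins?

Because GB123 fluoresces whether or not it has reacted, a bright lane could contain probe that was merely retained by the cells. Summing the whole lane might include such material near the dye front. However, GB125 carries the same dye on a similar scaffold and gives almost nothing, while vehicle excludes autofluorescence. The analogue may not partition identically, but passive retention would also give us no good reason for the large drop after a protease inhibitor.

Covalent attachment to an abundant bystander is a different possibility, and an unreactive analogue cannot test it. Serum albumin would be the obvious candidate, since it has a free cysteine and could be labelled over four hours, then carried into the lysate. Our medium contains no serum or other protein, so that source is absent. Cellular thiols remain, but 50 µM JPM-OEt is a weak general electrophile facing millimolar thiol concentrations inside cells. It should occupy sites that recognise and activate it while leaving ordinary cysteines largely free. Bystander labelling would therefore persist after pretreatment, and the faint remainder shows that it is a minority of the signal.

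The two compounds could share another enzyme target, with calpains the most plausible because this inhibitor family can reach them. Yet calpains are largely inactive at resting calcium levels, and GB123 favours cathepsins through a different reactive group. A shared target might contribute a little, but it is unlikely to dominate.

Pretreatment could conceivably reduce the signal by harming cells or lowering uptake. An hour with this inhibitor is generally well tolerated, though, and the probe crosses membranes without needing protease activity. Equal protein loading corrects for differences in cell recovery, and triplicates guard against one poor culture.

Yes, with that pattern we could conclude with good confidence that the GB123 signal mainly reports active cysteine cathepsins. The claim concerns the family as a whole over the labelling period, and the proposed controls are sufficient to support it.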